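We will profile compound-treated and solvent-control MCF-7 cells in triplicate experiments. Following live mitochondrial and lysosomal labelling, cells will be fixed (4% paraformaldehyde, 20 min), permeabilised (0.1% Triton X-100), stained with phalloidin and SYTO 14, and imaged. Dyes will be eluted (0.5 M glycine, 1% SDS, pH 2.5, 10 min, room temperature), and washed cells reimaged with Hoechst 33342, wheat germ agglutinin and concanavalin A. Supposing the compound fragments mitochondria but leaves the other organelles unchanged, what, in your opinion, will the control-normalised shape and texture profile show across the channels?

My first thought is that the elution sounds harsh: could SDS at pH 2.5 deform the organelles imaged afterwards? It will extract remaining lipid and denature proteins, but twenty minutes in paraformaldehyde has crosslinked the protein framework, and Triton has already removed much of the membrane. Hoechst needs DNA and the lectins need glycoprotein sugars, both of which should survive ten minutes at room temperature. Some glycolipid staining and fine texture may be lost, but controls lose them too. A false signature would require treated cells to extract differently, which mitochondrial fragmentation gives me little reason to expect. Residual acid or SDS could weaken lectin binding, but neutral washes should deal with that.

Next I wonder what the elution leaves behind. Fixable mitochondrial dyes often attach covalently to proteins, so this one may persist. That would copy fragmentation into a lectin channel only if their spectra overlapped appreciably. With a far-red mitochondrial dye and green and orange lectins, for example, the contribution should be small. An image taken after elution, before restaining, would show it directly. SYTO 14 can also report some mitochondrial nucleic acid, though nucleolar and cytoplasmic ribosomal RNA should dominate.

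Then there is what fixation and Triton do to the live labels. They abolish the lysosomal pH gradient, so a simple acidotropic dye can wash out. That would weaken the channel in both groups without creating a difference, but I would want visible puncta in controls before treating it as informative.

Overall, I expect a profile dominated by the mitochondrial channel, with more numerous, shorter, rounder objects, less network connectivity and a more punctate texture. Actin, RNA, lysosomal, DNA, Golgi/plasma membrane and ER features should stay near control values, although correlations between those channels and mitochondria may shift. The elution is unlikely to change that pattern.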